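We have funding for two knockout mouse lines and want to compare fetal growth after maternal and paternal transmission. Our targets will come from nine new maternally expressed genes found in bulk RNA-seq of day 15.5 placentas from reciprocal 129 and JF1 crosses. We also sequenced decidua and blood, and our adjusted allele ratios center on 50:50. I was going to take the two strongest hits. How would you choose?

Choose only genes whose bias you have confirmed in fetal cells, and hold the order until then. The maternal cells lining the invasion front stay attached to dissected placenta but are heavily diluted in bulk decidua. Their genes can therefore remain strongly maternal in both crosses after a correction that balances everything else. Your strongest hits could simply be the genes most specific to that layer.

1. Score each autosomal gene as the JF1 allele's share with a JF1 mother minus its share with a JF1 father.
2. Divide expression in genotype-matched decidua by placental expression to get r. Fit bias ≈ c × r on genes expected to be biallelic to estimate contamination c, then subtract c × r from every score.
3. Keep significant, replicated absolute biases of 0.4 or more. Drop genes with r above 3 and new candidates enriched in blood. Recheck your nine with your largest c and a cutoff of 0.7. Interface genes can still pass.
4. Compare the survivors with validated imprinted genes. Nine maternal discoveries with no paternal ones would be a warning, especially if few lie near parent-specific methylation, although some imprinting does not depend on methylation.
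5. Examine each transcript in situ with the decidua left attached. If maternal cells beside invasive trophoblast express it, disregard its bulk ratio, whether or not trophoblast is also positive.
6. Measure fetal allele usage directly. Use trophoblast cultured from both crosses, allele-resolved cells of confirmed fetal genotype, or embryos transferred into genetically distinguishable mothers. This step should decide where the money goes.

Rank the confirmed genes by their fetal bias and relevance to growth. Leave the others out of the knockout plan and describe them as maternally biased in tissue, through either interface cells or imprinting, with trophoblast allele usage still undetermined.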